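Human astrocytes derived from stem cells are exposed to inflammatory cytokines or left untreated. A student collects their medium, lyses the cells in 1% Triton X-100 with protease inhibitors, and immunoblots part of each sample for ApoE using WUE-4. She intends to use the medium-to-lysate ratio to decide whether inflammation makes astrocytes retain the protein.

The telling detail is that WUE-4 is being used to compare secreted and cellular ApoE, which can differ in sialylation.

**1. Why might her ratio mislead?**

This clone detects sialylated ApoE inefficiently, even after electrophoresis in SDS. Heavier sialylation in the medium would depress the ratio, and any further sialylation of secreted ApoE caused by cytokines would resemble retention.

**2. How should she obtain the ratio?**

She should split all media and lysates evenly, treating one part with broad-specificity neuraminidase and mock-treating the other for an hour at 37°C. She then adds sample buffer and blots the pairs together within the linear range. Digestion is complete when the slower bands collapse and extra time yields no more signal. She scales the digested readings to the entire well and divides medium by lysate.

**3. Is the error certain to occur in astrocytes?**

No, because the evidence comes from cultured liver cells. She can check by dividing digested by mock signal for each sample. Unequal gains show that her original comparison was distorted, whereas equal gains cancel out.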